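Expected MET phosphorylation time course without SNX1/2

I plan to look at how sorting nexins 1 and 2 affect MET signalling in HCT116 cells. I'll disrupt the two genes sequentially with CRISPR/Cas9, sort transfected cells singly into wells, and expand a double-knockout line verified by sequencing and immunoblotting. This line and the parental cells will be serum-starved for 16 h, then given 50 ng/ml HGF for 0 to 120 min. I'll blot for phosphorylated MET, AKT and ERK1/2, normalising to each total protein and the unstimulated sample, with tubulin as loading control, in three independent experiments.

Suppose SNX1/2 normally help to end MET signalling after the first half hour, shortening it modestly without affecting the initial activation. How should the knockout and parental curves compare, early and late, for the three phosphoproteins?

Serum withdrawal lowers growth factor input, but HCT116 cells carry activating KRAS and PIK3CA mutations, so some ERK and AKT phosphorylation will persist. This compresses the fold responses in both lines. It would erase the comparison only if the pathways were already saturated, whereas these cells remain responsive to HGF.

HGF at 50 ng/ml also drives MET degradation, so total MET is a moving denominator. If SNX1/2 acted solely by removing receptor, phosphorylated and total MET could fall together, and their ratio would understate the difference. Complete cancellation requires the two to fall in proportion, which is unlikely because dephosphorylation also contributes and some receptor remains inactive. Plotting both against the existing tubulin signal will expose any masking.

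Single-cell sorting also selects one genetic background from a mismatch-repair-deficient population. Clonal differences could rival a modest effect, but they have no preferred direction and would often alter the baseline or peak too. They therefore bear on attribution, which rescue or a second clone would settle, without changing the prediction.

Under the stated supposition, the curves should rise together and reach similar peaks at roughly 5 to 15 minutes, staying close until about 30 minutes. At 60 to 120 minutes, phosphorylated MET should decline more slowly in the knockout, leaving a modestly higher tail. AKT and ERK1/2 should likewise match early and tend to remain higher late, although their gaps may be smaller, and ERK in particular may show little separation because of mutant KRAS and negative feedback.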